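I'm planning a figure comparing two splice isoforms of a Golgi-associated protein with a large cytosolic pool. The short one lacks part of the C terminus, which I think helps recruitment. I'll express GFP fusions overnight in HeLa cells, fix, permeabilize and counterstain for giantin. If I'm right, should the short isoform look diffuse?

Your figure will show what remains after chemical treatment, which needn't preserve every component equally. Muscle set in resin can likewise keep its filament X-ray peaks yet lose collagen's, for unknown reasons.

Your short isoform could look convincingly Golgi-localized despite poor recruitment, probably because its soluble pool washes out. You might abandon a correct idea, even with a dispersed control mutant alongside. Processing can erase real targeting too, so a diffuse picture wouldn't settle it.

Results vary between constructs and labs, so check both isoforms live and fixed. Keep expression near endogenous levels, outline the Golgi using a live marker, and divide its background-subtracted GFP by the whole-cell total in 20–30 living cells each. Use those fractions to decide whether the missing segment matters.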